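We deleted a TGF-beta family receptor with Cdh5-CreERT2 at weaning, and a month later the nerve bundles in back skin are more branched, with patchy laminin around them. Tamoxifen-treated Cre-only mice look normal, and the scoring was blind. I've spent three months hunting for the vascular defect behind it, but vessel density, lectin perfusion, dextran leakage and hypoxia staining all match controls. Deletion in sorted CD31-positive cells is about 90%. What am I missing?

You may be deleting the receptor in the nerve sheath itself. Skin perineurial cells express enough VE-cadherin for Cdh5-CreERT2 to recombine there, and they lay down laminin around the bundles. Losing Alk1 in them can reduce laminin and increase branching, though other receptors may differ. That would explain abnormal nerves with normal vessels. Your 90% figure wouldn't reveal it, because these cells are CD31 negative.

I'd pause the vascular work and stain reporter skin, induced at weaning, for GLUT1 or claudin-1, beta-III tubulin and CD31. Look for flat, reporter-positive, CD31-negative cells wrapping the thicker bundles, using SOX10 on an adjacent section to check for Schwann cells. Reporters recombine more readily than many alleles, so confirm receptor loss with an in situ probe against the floxed exon, or deletion PCR on sorted reporter-positive, CD31-negative, CD45-negative cells. Without a reporter, start with that probe and claudin-1 on your existing knockout and control sections.

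If the sheath isn't targeted, the next candidate is an altered endothelial signal or matrix product, which perfusion and leakage assays would miss. RNA-seq on your sorted endothelium would be the place to start.

The causal test is another endothelial driver, such as Pdgfb-iCreERT2, after checking that it spares the sheath. If the phenotype disappears despite comparable endothelial deletion, that points to the sheath, and your three months of normal vascular data become supporting evidence. Alternatively, try reproducing it with Krt19-CreERT, which targets perineurium but spares skin vessels. It labels sheaths sparsely and also targets follicles, so score only reporter-positive nerves at matched hair cycle stages and check that follicles look normal. Until then, attribute the phenotype to Cdh5-expressing cells.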